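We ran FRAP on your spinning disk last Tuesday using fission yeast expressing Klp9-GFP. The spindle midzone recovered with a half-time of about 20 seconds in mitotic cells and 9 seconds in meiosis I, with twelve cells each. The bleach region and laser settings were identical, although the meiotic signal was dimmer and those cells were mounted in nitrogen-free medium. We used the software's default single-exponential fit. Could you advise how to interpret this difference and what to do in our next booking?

Klp9 may exchange faster in meiosis I, but medium, spindle stage and the dimmer signal could each contribute. Uncorrected imaging bleaching, in particular, makes recovery plateau early and look faster.

First, subtract background, normalise to whole-cell fluorescence and refit each cell, checking residuals and mobile fractions. Plot half-time against brightness and spindle length.

For your next booking:

- Image mitotic cells in both their usual and nitrogen-free medium, at the same temperature.
- Bleach at comparable stages of anaphase B.
- Take ten prebleach frames, then image every second for about 100 seconds.
- Collect about 20 cells per group, plus five unbleached controls.

If the difference survives and repeats on another day, it's probably real. Check kymographs too, since motor transport can contribute to recovery. Some motor tags impair meiosis I more than mitosis. Yours may be fine, but compare anaphase I elongation speed with an untagged Klp9 strain.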